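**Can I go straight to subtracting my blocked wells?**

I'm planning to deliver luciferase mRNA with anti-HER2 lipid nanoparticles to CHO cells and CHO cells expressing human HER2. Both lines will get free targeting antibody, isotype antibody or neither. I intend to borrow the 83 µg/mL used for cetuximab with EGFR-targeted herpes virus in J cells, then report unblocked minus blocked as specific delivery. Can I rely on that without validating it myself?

**Best answer**

Your layout is right, but you need to validate the block. In J cells, that virus replicates at a low level without human EGFR, probably through hamster EGFR, and cetuximab takes the yield down to background. That is good reason to block your parental cells. It doesn't establish what a different antibody will do with CHO cells and a non-replicating particle.

1. **Titrate the free antibody on the engineered cells.** This matters most. Add it before the particles, keep it present, and match each dose with isotype. Look for inhibition that stops increasing as the dose rises.

2. **Check the level of that plateau.** It should approach the signal from otherwise matched particles bearing an irrelevant antibody. If your block left a tenth of the specific signal while parental cells gave only a hundredth, your new background would be worse than the one it replaced.

3. **Read the parental wells, and stain those cells for the receptor.** A drop with free targeting antibody alone indicates a specific endogenous target, probably hamster HER2, though naming it for certain takes a knockdown or knockout. A drop with both antibodies suggests a nonspecific antibody effect. If nothing changes and your free antibody works in the engineered line, you can keep the parental signal as background.

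4. **Check the readout.** Run a particle dilution series and confirm that light output scales with delivery over your working range, for example against uptake of labeled cargo. Otherwise, describe the difference only as blockable luminescence.

You can still compare the two untreated lines directly to report how much adding human HER2 helps.

For specific delivery, run the pilot first. If the block is complete and specific and the readout is proportional, start with unblocked minus blocked within each line, using an antibody dose on your own plateau.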